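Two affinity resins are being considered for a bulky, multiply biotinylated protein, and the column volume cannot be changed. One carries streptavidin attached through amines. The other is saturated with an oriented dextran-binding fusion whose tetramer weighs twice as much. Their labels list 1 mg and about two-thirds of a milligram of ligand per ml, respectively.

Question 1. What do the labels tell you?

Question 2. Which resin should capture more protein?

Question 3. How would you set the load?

Answer 1. The fusion weighs twice as much, so its milligrams overstate its share of binding sites. Two-thirds of the mass means only one-third as many tetramers. Always calculate nmol/ml as 1,000 × mg/ml ÷ assembled ligand mass in kDa.

Answer 2. The amine-coupled resin should capture about twice as much. Capacity is ligand density multiplied by targets held per ligand. Assuming two usable sites, with efficiencies of 0.5 for coupling and 0.75 for orientation, the fusion's relative capacity is one-third × 1.5, or one-half. Choosing the more efficient molecule would give the poorer column. Much sparser coupling could reverse this.

Answer 3. Multiply nmol/ml by targets per ligand, target mass in kDa and bed volume in ml, then divide by 1,000 to obtain milligrams. Load 80% of that. The efficiencies are thinly supported, so verify the estimate with excess target and 30 minutes of contact. Subtract unbound and washed-out protein from the input, and measure recovery in the eluate separately.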